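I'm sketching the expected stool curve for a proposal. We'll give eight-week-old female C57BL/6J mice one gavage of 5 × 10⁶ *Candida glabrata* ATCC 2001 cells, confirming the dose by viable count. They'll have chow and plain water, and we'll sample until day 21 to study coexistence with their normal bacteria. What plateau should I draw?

Best answer: A dead inoculum is the usual fear, but your viable count will catch that.

Drawing any plateau assumes that a one-off introduction becomes a stable population. In a community that's already established, new arrivals can be plentiful at first and still dwindle away. Your early stools may contain yeast merely in transit, suggesting coexistence while leaving you nothing to study in week three.

At your dose, the yeast can be mostly gone by day 14. With 10⁸ cells, it can hold near 10³ CFU/g in the cecum through day 21, but that comes from one facility. Elsewhere, similarly large doses can be lost within 2–6 days, and the discrepancy is unexplained, so raising the dose guarantees nothing.

Draw both a low plateau and a clearance curve, and propose a plain-water pilot at 10⁸ cells across several cages. Plate undiluted stool homogenate throughout and cecum on day 21, stating your detection limit. Make the main study conditional on most mice levelling off and remaining positive while saline controls stay negative.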